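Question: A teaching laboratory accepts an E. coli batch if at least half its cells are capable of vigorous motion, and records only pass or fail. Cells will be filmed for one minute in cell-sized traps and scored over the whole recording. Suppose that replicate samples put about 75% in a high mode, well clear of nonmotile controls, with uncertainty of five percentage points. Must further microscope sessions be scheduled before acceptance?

Model answer: Single scores are being used to classify individuals whose activity can vary. Trapped swimmers have slow spells, so this method labels some capable cells slow and inflates the slow fraction. For that to spoil a decision, however, returning those cells to their proper class must be able to change it.

Here the requirement is only a minimum. Cells in the high mode have demonstrated vigorous motion, and any swimmers hidden in the low mode would add to a total that already passes. No further sessions are needed. Keep the whole-recording scores, confirm that the lower uncertainty limit exceeds half, and accept the batch.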